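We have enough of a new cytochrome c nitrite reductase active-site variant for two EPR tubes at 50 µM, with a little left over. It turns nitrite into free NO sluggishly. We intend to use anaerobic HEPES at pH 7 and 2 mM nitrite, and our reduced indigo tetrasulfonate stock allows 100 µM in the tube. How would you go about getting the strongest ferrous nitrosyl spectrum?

Start from the fact that you want to collect something that escapes by a reversible step, and can afford to replace it only a few times. Under those conditions, formation soon does no better than match decay. But a reversible step responds to its own product, so raising the concentration of what is released cuts the net loss.

For you, the released product is NO, and the budget is two equivalents of dye. On nitrite and dye alone, you would probably spend your scarce protein on a spectrum with half its possible intensity or less. Freezing quickly won't rescue it, since variants can take more than an hour to accumulate the nitrosyl, apparently because the reduction is unfavourable until the proximal ligand slowly lets go.

So reduce first, then supply a large excess of NO. Incubate enzyme, nitrite and dye for 30 minutes, and freeze one tube for comparison. To the other add diethylamine NONOate to 1.5 mM, about 30 equivalents, from a 20 mM stock in anaerobic NaOH at pH 11 or higher. It releases NO on meeting the buffer. Cap the tube and allow about 60 minutes before freezing anaerobically.

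As this variant is new, use the leftovers beforehand to check that wait. Run the same ratios at 10 µM enzyme in a capped 1 mm cuvette, and see how long after donor addition the heme's rise at 375–380 nm and fall near 410 nm take to finish.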